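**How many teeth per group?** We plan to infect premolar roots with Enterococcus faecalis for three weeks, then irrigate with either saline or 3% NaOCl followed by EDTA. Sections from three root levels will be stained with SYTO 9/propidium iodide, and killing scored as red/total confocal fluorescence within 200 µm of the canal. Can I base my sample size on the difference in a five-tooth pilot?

**Best answer:** Your dyes will meet far more porous solid than bacteria, and you will be imaging both. Extensive surfaces can hold dissolved molecules through many weak contacts, and their capacity can change with use. Nicotine from successive heated-tobacco sticks, for example, can read ever lower through the same tubing, probably because accumulating condensate absorbs it.

That analyser sees what escapes, but your microscope sees what stays. Only one of your arms erodes the dentin, so extra dye held there would enlarge the pilot's difference and lead you to order too few teeth.

NaOCl, especially with EDTA, can make bacteria-free dentin stain red, probably by leaving a porous matrix that retains dye. The colour fades with depth, just as killing would. Evidence is limited, and there is no correction factor. Prepare all roots without NaOCl, then add uninfected roots given each complete treatment to your pilot, since saline controls lack the damage. Image them with identical settings at matching depths and levels. Calculate sample size only once your scoring finds almost no killing in those roots. If it cannot, design the study around culture counts.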